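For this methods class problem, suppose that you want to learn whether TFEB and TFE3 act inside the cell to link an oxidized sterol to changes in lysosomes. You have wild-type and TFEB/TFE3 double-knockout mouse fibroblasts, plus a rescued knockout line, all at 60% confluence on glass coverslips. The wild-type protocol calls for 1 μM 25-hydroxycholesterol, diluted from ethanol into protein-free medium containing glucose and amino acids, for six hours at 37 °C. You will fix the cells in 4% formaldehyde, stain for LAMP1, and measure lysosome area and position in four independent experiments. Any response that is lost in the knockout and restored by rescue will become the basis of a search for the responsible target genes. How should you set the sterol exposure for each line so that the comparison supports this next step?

The obvious choice is to give all three lines the same exposure, so let's see whether anything would make that comparison misleading.

Could the knockout receive less sterol? Losing TFEB and TFE3 can alter endocytosis and lysosomal processing, which would matter if we delivered it in lipoproteins. But 25-hydroxycholesterol crosses membranes readily, and our medium has no carrier protein. Matched confluence and equal volumes should also keep the supply per cell, and any losses to glass or plastic, similar.

Could the medium itself switch these factors on? Six hours in a salt solution would, leaving us studying starvation. Here we retain glucose and amino acids, and mTORC1 restrains TFEB and TFE3 mainly through nutrient sensing. Serum withdrawal may still shift lysosomes somewhat, but each line's vehicle coverslips experience the same withdrawal. They also cover the ethanol, which from a 1 mM stock is 1/1000, or 0.1%.

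Might we simply be injuring the knockout? A 1 μM dose for six hours is mild for fibroblasts, so that seems unlikely. Its lysosomes may differ at baseline, but we will compare each line with its own vehicle. Fixation and staining come afterward and cannot trigger transcription.

Should we instead tune the dose until the lines respond alike? That would obscure the very difference we want, and confound the later gene search with dose. Six hours allows transcription to contribute, and the rescue addresses clonal quirks.

So we keep the wild-type protocol for all three lines: 1 μM for six hours at 37 °C in the same protein-free medium, with matched ethanol controls, run side by side in each of the four experiments. If these factors carry the signal, we expect the sterol-minus-vehicle change to shrink in the knockout and return with rescue. Whether they do remains open, but we can be confident that identical exposure is the right test.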